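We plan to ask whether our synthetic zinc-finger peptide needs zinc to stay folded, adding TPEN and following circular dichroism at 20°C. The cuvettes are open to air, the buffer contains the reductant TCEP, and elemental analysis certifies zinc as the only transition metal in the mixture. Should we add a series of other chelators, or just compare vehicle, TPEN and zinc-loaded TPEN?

Most people would worry about the cysteines oxidising, but your reductant covers that.

The subtler issue is inferring a requirement from an agent with more than one target, which can lump several effects under one label. Drugs used to measure autophagy, for instance, can alter reporter spot counts even in cells incapable of it, possibly by disturbing other processes. In aerated cells, TPEN likewise takes copper along with zinc, and zinc loading blocks both, leaving the responsible metal unknown.

That confusion requires another metal for TPEN to take, and your mixture has none. Air cannot drive the capture of copper that isn't there.

Use the simple comparison, with enough TPEN to exceed the zinc and a matching peptide-free blank for each spectrum. Unfolding with free TPEN, but not with the loaded form, shows that the fold depends on zinc.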